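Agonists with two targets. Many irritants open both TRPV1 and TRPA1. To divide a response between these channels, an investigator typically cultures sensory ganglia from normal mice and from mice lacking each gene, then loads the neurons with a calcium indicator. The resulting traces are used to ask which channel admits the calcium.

Pilot the agonist in each genotype, measuring response size and frequency, and compare deletion with acute TRPV1 blockade (1 µM BCTC, three minutes ahead). Subtraction alone can mislead: TRPA1 responses to the nitric oxide donor SNAP can nearly disappear after TRPV1 deletion, although blockade largely spares them and mustard oil remains effective. Recovery after sensitization (100 µM forskolin with 50 µM m-3M3FBS, ten minutes) further suggests a weakened partner. This collapse is sparsely documented, laboratories disagree, and the weak agonists lidocaine and hemin largely escape it, so verify it in your preparation.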